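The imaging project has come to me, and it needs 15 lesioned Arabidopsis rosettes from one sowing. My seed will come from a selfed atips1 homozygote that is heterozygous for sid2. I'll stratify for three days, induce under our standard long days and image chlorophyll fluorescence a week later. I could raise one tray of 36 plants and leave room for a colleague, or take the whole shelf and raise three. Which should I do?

One tray looks generous, but only because I'm counting heterozygotes as though they were wild type. That habit assumes an allele is recessive for everything. When an outcome depends on a signal crossing a threshold, even the slight loss from one broken copy may stop it altogether.

For me the outcome is lesion formation, and half my plants will have only one working copy of a salicylic acid synthesis gene. With them, a tray would yield about 27 lesioned rosettes. Without them it would yield nine, and I'd discover the shortage too late to add plants of the same age.

For this pair, the lower figure is the one to use. A single sid2 allele prevents atips1 lesions, probably by keeping salicylic acid too low, so the family should contain three clean plants per lesioned one.

I'll take three trays. With p = 0.25 and N = 108, I expect 27 lesioned plants, and Np − 2√(Np(1−p)) comes to 18, safely above 15. I'll sow spare seed so that every cell is filled. Because the evidence comes from one allele combination, I'll also induce atips1 controls alongside and genotype a sample of each class. Lesioned plants should carry two functional copies, and the heterozygotes should all be among the clean ones.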